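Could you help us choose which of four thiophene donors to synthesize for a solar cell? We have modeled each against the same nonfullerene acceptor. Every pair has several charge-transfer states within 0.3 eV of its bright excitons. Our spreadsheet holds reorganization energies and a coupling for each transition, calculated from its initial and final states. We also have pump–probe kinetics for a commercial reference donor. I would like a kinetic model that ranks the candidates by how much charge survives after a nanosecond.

I would recompute the recombination couplings first, because they could decide your ranking. In crowded spectra, pairwise values pick up mixing errors multiplied by the large ground-state gap. Some may be 30 to 100 times too big while others hold, and state purity will not tell you which. Expect separation couplings to rise or fall only about threefold at most.

First, apply multistate fragment charge difference to each pair. Diagonalize one donor-minus-acceptor charge matrix spanning the ground state, low-lying excitons and charge-transfer states. Group eigenvalues near 0 and near ±2, rotate the Hamiltonian into that basis, and rediagonalize inside each group. Take the couplings between groups, extending the state list until they level off.

Next, get driving forces from relaxed geometries with state-specific solvation. Provided the states are localized and weakly coupled, combine Marcus–Levich–Jortner rates for all channels with internal conversion, and propagate to one nanosecond.

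Evidence across laboratories is uneven, so avoid any blanket rescaling. Run both coupling treatments on your reference donor and check them against its kinetics before choosing.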